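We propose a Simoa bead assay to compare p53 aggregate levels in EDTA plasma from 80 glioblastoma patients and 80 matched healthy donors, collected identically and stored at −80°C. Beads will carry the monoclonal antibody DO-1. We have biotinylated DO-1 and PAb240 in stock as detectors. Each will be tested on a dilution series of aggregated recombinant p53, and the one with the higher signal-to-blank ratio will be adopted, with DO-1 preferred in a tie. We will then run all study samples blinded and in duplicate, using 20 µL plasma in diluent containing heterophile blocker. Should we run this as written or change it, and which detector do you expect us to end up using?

Using DO-1 on both sides appeals because a monomer offers only one copy of its epitope, so a signal requires at least two subunits. But normal p53 already forms dimers and tetramers, with flexible N-termini available to both antibodies. We could therefore get a convincing patient signal simply because tumours release more ordinary p53. Dilution in plasma might dissociate some of those oligomers, but we cannot assume it removes them.

Our selection test would miss this, because comparing aggregates with a blank measures sensitivity alone. DO-1 will probably win that comparison, since its epitope is exposed and repeated, whereas the core epitope of PAb240 may be partly buried in aggregates. The tie rule pushes us the same way. Yet PAb240 offers the discrimination we need, because its epitope is hidden in properly folded p53. Its own limitation is that unfolded, unaggregated protein can also bind, which matters when tumours carry destabilising mutations. We would need evidence of size before calling that signal aggregated.

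The other sources of a false group difference look less troubling. Heterophile antibodies could bridge two mouse monoclonals, but we have included blocker. Freezing might alter p53 conformation, but identical collection and storage make a handling bias unlikely. Blinding and duplicates cover reader bias and imprecision, though neither tells us which molecular form we counted.

We should change the selection rule and use PAb240, although DO-1 would probably win as written. I am confident DO-1 alone risks counting normal oligomers, and less sure of PAb240's sensitivity in plasma. Before running the cohort, we should require that plasma spiked with native tetramers reads near background while equal-mass aggregates read strongly, and confirm by size exclusion that pooled patient signal elutes ahead of tetramers.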